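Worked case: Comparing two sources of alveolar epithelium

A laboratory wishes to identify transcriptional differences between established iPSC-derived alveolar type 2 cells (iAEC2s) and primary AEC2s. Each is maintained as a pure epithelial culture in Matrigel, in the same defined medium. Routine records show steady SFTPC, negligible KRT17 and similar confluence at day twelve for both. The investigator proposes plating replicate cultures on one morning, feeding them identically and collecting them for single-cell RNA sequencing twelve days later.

Identical treatment becomes misleading when it preserves one population while altering the other. This can happen in CK+DCI, where primary AEC2s require fibroblasts such as MRC5. Giving those feeders to iAEC2s can reduce SFTPC and induce a KRT17-positive transitional subset within a week. In that setting, iAEC2s are kept feeder-free and plated about two weeks after the slower primary cells.

Here, both populations already retain their identity in one medium without fibroblasts, and they reach confluence together. The matched design is appropriate, and the investigator should proceed as proposed. Separate conditions or start dates would only introduce extra variables.

On day twelve, she should dissociate the cultures in parallel and sort live cells without an SFTPC reporter gate, so that the full range of states is sampled. She can then calculate Pearson correlations over roughly 3,000 variable genes and test differential expression across replicates. Maturation should be compared within cell cycle phases, because it declines with proliferation. Any claim about resemblance to native lung also requires uncultured donor AEC2s.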